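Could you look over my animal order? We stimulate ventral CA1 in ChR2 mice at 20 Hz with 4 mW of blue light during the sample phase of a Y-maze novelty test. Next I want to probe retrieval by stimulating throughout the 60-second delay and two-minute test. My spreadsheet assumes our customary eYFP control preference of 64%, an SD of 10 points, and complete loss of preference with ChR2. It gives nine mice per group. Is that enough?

Please hold the order, because the 64% belongs to your old timing. With light in the delay and test, eYFP mice may themselves sink to 50%, even at a power that barely warms tissue. The flashes may compete with exploration, although that explanation is untested and the evidence for the drop is sparse.

I would provisionally enter 50–55%. Your spreadsheet uses n = 16 × SD²/D², with D equal to the control mean minus 50. At 54%, your nine mice per group become 100. At 50%, ChR2 has nothing left to abolish.

Start with three sets of tethered eYFP mice, giving one no light, one sample light, and one your proposed schedule. Black out the ferrules and familiarise the animals with the pulses elsewhere, without assuming this solves it. If the third set clearly prefers the novel arm, recalculate from its mean and SD. If it doesn't, consider rewarded T-maze alternation, accepting that it measures a somewhat different process.

In the eventual experiment, confirm that controls exceed chance before interpreting the ChR2 group.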